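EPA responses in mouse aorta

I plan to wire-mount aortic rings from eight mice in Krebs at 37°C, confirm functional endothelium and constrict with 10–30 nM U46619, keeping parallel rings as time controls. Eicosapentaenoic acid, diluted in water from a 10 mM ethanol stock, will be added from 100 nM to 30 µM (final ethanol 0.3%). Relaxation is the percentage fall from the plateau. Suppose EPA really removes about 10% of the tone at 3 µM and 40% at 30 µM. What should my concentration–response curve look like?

My first thought is the ethanol, since 0.3% is about 50 mM and time controls only account for it if they receive vehicle. Ethanol can shift vascular tone at that level, but I would roughly expect a change of a few percent to perhaps ten in a firmly constricted aorta. That could bias the top point, but is unlikely to imitate or erase a 40% relaxation. At 3 µM EPA, the ethanol is only 0.03% and should matter very little. Giving the control rings matching additions would settle its contribution.

Next I wonder whether the EPA reaches the tissue. It is poorly soluble in water, so intermediate dilutions may be cloudy or lose material to tube walls. Substantial loss would shift the curve rightwards, but freshly mixed dilutions dispersed into warm Krebs at pH 7.4 should deliver low micromolar amounts reasonably well. The free concentration at 30 µM is less certain, so I would report concentrations as nominal.

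I also consider drift, because a fading contraction would be counted as relaxation. U46619 usually holds a sustained plateau in mouse aorta, and the parallel rings will measure any fade. A few percent could blur the response at 3 µM, but would hardly alter the largest one.

I therefore expect the curve to follow the true effect. Against log concentration, it should stay near zero from 100 to 300 nM, show a few percent relaxation at 1 µM, and reach about 10% at 3 µM, roughly 20–25% at 10 µM and about 40% at 30 µM, leaving 60% of the tone. It will probably still be rising at the last point, so I would report the control-corrected relaxation at each concentration without claiming a maximum or a reliable EC50.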